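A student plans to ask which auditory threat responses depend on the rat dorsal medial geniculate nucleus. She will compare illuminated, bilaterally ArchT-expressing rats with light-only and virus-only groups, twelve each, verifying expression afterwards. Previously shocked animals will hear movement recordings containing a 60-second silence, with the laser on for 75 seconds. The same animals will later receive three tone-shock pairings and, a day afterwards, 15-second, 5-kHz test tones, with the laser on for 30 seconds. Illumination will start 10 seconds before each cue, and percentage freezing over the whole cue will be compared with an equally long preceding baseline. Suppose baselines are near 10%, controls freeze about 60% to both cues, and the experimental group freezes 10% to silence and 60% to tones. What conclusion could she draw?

Controls increase their freezing by about 50 percentage points to each cue. The illuminated ArchT rats show the same increase to tones but none to silence. Since the light-only and virus-only groups respond normally, neither illumination nor expression alone explains the loss. The normal tone response also shows that the experimental rats can hear and can freeze while the laser is on.

The tests differ in length, so it is worth asking whether duration could produce the apparent selectivity. One possibility is that inhibition only takes hold after prolonged illumination, sparing the short tone. However, ArchT hyperpolarizes neurons within milliseconds, and both cues begin after the same ten seconds of light. Inhibition should therefore be established at the onset of each, and if anything it tends to weaken over long exposures. Any heating from the longer exposure is shared by the light-only group.

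Another possibility is that the rats freeze briefly to both cues, and the longer window dilutes the response to silence. The numbers argue against this. Freezing at 60% for the first 15 seconds and at baseline for the remaining 45 would average about 22%. Even with no freezing at all after those 15 seconds, the average would be 15%. The observed 10% is simply baseline, leaving no room for an early response like the one to tones. Controls are scored over the same windows and reach 60% in both, so each test has ample room to reveal a deficit.

With expression and fibre placement confirmed, she can conclude that activity in the dorsal medial geniculate nucleus is needed for freezing to the cessation of movement sounds, whereas the same inhibition leaves the expression of conditioned freezing to a 5-kHz tone intact. Its contribution to auditory threat responses is selective between these two cues.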